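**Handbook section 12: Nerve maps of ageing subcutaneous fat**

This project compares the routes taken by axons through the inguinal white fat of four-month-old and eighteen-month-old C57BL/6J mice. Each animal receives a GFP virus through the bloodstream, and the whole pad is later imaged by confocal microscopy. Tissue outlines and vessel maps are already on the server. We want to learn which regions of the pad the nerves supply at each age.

A fluorescent axon appears only when the capsid reaches its neuron and the promoter works there. A dark region may therefore still be innervated.

1. **Choose AAV9-EF1α-GFP.** It marks both TH-positive and CGRP-positive fibres, with less adipocyte signal than CAG.
2. **Do not substitute hSyn1 for a cleaner picture.** It can skip both populations, despite their native synapsin, and anti-GFP amplification will not restore them.
3. **Deliver 1e12 vector genomes retro-orbitally and wait four weeks.** The reporter needs time to accumulate. Give control animals saline to reveal autofluorescence.
4. **Stain whole mounts for GFP, TH and CGRP.** The antibodies supply the specificity that the promoter lacks, although TH alone does not prove sympathetic origin.
5. **Pilot both ages.** This advice rests on limited observations and has not held in every laboratory. For each marker, divide double-labelled axon length by total stained length, separately for bundles, vessels and parenchyma. A missing class calls for another promoter or capsid.
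6. **Map segments that lie clear of fluorescent cells.** Otherwise, cell edges can be mistaken for nerves.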